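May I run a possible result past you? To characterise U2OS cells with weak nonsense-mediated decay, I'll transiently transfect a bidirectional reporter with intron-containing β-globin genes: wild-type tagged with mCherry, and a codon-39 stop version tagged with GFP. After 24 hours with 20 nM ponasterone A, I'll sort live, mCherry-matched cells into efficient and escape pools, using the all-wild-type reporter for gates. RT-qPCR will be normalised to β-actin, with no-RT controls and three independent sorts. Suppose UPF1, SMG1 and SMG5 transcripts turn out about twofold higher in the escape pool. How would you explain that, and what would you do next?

I'd read the increase as a consequence of weak NMD, through the pathway's own feedback loop, and I'd next test whether those transcripts are more stable. UPF1, SMG1 and SMG5 mRNAs are themselves NMD targets, largely through features such as long 3′ UTRs. When decay slackens they accumulate, and twofold is a reasonable size for that effect.

Could the sort just be picking up a quirk of the reporter? For that, GFP would have to rise while the cells' own NMD stayed normal. But matching mCherry limits differences in plasmid load and induction, and a reporter-only quirk wouldn't be expected to raise three endogenous NMD targets together. Your result would itself be good evidence that the sort finds cells with broadly weaker NMD.

So I'd measure half-lives in both pools, using a 4-thiouridine pulse-chase or a short actinomycin D time course, alongside intronic qPCR for pre-mRNA. I'd expect longer-lived mature transcripts with little change in pre-mRNA. Adding targets such as GAS5 and GADD45B would show how far the effect extends.

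Then I'd look for why the feedback hasn't restored decay. More mRNA needn't mean more active protein, so I'd blot for the three factors and phosphorylated UPF1. I'd also check eIF2α phosphorylation and puromycin incorporation, since NMD needs translation and is dampened by stress. Finally, reculturing both pools would tell you whether escape is a passing state or a lasting trait.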